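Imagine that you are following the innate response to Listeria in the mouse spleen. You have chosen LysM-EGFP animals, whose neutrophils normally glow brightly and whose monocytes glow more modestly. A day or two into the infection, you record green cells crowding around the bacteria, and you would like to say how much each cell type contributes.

Call those cells myelomonocytic until a second marker tells them apart. Lysozyme promoter activity can vary with activation and maturity, and by this stage you should expect the resting severalfold gap to have largely closed. A healthy threshold would cut through both populations. We have little evidence on exactly when this happens, so test matched infected and healthy spleens by flow cytometry. Identify the subsets with CD11b, Ly6G and Ly6C, and then overlay their green histograms. Trust brightness only in the conditions where you have seen those histograms separate.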